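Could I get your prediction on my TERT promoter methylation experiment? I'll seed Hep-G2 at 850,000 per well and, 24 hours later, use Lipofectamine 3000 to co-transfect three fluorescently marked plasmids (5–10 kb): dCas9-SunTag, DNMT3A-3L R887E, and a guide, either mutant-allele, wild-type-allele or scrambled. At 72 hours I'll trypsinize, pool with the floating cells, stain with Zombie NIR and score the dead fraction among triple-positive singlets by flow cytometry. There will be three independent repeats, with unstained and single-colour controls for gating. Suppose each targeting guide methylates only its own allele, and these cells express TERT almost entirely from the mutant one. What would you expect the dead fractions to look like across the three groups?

The plasmids need roughly a day to express, and then the SunTag has to recruit the methyltransferase and build up methylation. So the mutant-allele guide might lower TERT transcription for only the last day or two, while the wild-type guide targets an allele that is already nearly silent.

Would losing TERT kill cells that quickly? Existing telomerase takes time to decay, and even without it, telomeres shorten by only roughly 50–100 base pairs per division. Hep-G2 will divide perhaps once or twice in your window, whereas reaching critically short telomeres generally takes weeks. TERT may have faster survival effects independent of telomere length, but I wouldn't expect brief, partial repression to cause much of the membrane failure that Zombie detects.

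I'd therefore expect similar dead fractions in all three groups, set mainly by lipofection, plasmid load and harvesting. That wouldn't mean the editing failed. At 72 hours, sort the triple-positive cells and measure allele-specific methylation and TERT mRNA. Testing survival will take sustained silencing over several weeks.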